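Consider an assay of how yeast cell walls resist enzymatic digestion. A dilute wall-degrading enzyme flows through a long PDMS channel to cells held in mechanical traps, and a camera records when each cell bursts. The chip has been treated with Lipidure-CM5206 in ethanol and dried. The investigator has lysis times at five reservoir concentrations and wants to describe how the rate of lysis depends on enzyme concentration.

Each lysis time reflects the enzyme that reaches the trap, which is whatever left the reservoir minus whatever stuck along the way. PDMS adsorbs protein, and a dilute solution has little to spare.

Lipidure, a phosphorylcholine (MPC) copolymer, can limit this loss, but the solvent is decisive. PDMS coated from pure ethanol may take up about as much protein as bare PDMS. A chloroform-rich solvent gives lasting protection, probably because it swells the rubber and admits polymer chains that become trapped on drying. Ethanol causes very little swelling.

Prepare the chip as follows.

1. Complete all plasma bonding.
2. In a fume hood, dissolve the polymer at 0.5 wt% in 1:9 (v/v) absolute ethanol/chloroform. The polymer mass is the solvent mass × 0.005/0.995, or about 71 mg for 1 mL ethanol plus 9 mL chloroform.
3. Fill and drain the channels with glass and PTFE equipment, since chloroform attacks polystyrene and acrylic. Establish the contact time on a spare, beginning briefly and watching for warping or separation.
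4. Dry until the dimensions recover and the mass is constant, because retained chloroform harms cells. Overnight venting followed by vacuum is an unvalidated starting point.
5. Sterilise the chip and rinse it with buffer.

The evidence is limited to one polymer grade and albumin, so verify the coating. Perfuse matching bare, ethanol-coated and mixture-coated channels for three hours with medium containing 0.2 mg/mL FITC-BSA, using 5 µL/min for a 1 mm × 200 µm cross-section. Rinse with water and take confocal images at fixed settings. Residual adsorption is (coated − background)/(untreated − background), and a value near one means no protection. Finally, measure outlet recovery of the enzyme at each working concentration before repeating the lysis series.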